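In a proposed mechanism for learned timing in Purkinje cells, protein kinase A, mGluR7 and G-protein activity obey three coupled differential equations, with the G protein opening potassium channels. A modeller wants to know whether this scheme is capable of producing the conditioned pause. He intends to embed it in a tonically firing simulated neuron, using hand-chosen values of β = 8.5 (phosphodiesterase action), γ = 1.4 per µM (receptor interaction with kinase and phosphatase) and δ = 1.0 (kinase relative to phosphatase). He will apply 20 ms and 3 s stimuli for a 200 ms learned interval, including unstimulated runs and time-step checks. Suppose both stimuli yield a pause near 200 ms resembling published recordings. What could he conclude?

Let's follow the simulated cell through a trial. Before the stimulus it fires tonically, with kinase, receptor and G protein at rest. The stimulus pushes that chemistry away from rest, G-protein activity builds, potassium channels open and firing pauses. With the 20 ms stimulus, the input is long gone by 200 ms, so the cell's internal dynamics must carry the timing. With the 3 s stimulus, the input is still present when firing resumes, so the pause cannot simply be following it.

Could the cell be drifting into a pause anyway, or could the integrator be making one? Either would have to produce a substantial potassium current at just the right moment. The unstimulated runs and time-step checks would expose that, so if they are clean we can set both aside.

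Then we have the hand-chosen β, γ and δ. Nearby values might leave the cell oscillating, activating spontaneously or tracking stimulus duration. We cannot tell how narrow the working region is from one point, and a very narrow one would be troublesome for a real cell whose enzyme levels fluctuate. But he is asking whether the scheme can produce the pause, and one working set answers that. Sensitivity would overturn the result only if it were so extreme that the pause was a numerical accident, which his time-step checks address.

So he can conclude that this scheme, with these values and this neuron, is sufficient to generate a pause near 200 ms that is largely independent of stimulus duration across the two cases tested. Since the interval was supplied to the model, we have shown how a learned response could be expressed, leaving open how it is acquired and whether real Purkinje cells use this mechanism. A parameter sweep and other intervals would be sensible extensions, but his conclusion stands without them.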